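At −70 mV, lowering calcium and magnesium can seem to add almost no sodium leak to a cortical neuron, if the leak is defined by gadolinium block. Probably gadolinium also removes an outward current, still unidentified, and the two nearly cancel.

My other reading concerned LC-1, which makes one human kidney phosphate transporter look too important because it silences two relatives along with it. The errors are opposite, but each comes from naming a drug's total effect after a single target.

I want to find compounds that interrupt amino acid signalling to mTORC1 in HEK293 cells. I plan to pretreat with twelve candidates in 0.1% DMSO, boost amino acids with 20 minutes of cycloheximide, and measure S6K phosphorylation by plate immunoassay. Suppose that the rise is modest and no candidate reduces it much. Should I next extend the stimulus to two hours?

I'd be naming a blocker's total effect after one consequence too, and longer exposure gives its other consequences more time to contribute. My version of the extra kidney transporters is the loss of unstable mTORC1 inhibitors. That could supply signal which a useful compound, acting further upstream, cannot suppress. I might get a bigger assay window and throw away good candidates.

Specifically, cycloheximide depletes NPRL2, a subunit of the inhibitory GATOR1 complex. At the roughly 15-minute half-life of the tagged, overexpressed protein, over half would be gone even at 20 minutes. Native turnover and the effect on signalling remain uncertain, but neither exposure isolates amino acids.

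So I'll change the stimulus. I'll starve cells of amino acids for 50 minutes, then give a warm, neutral mixture including glutamine at normal medium concentrations, with each candidate present. After 10 minutes, I'll compare phospho-T389 over total S6K with refed and starved solvent controls.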